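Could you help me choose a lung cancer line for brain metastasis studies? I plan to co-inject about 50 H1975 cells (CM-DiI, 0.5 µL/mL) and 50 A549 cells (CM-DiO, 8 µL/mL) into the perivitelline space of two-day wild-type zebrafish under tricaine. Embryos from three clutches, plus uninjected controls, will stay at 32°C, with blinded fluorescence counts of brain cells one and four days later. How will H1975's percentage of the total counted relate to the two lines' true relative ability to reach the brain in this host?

With equal numbers injected into the same embryo, H1975's share should reflect its relative ability to reach the brain. The dyes could distort this if one impaired survival or movement, since each is tied to one line. However, both are closely related membrane labels that cells generally tolerate at these doses, and DiO is commonly loaded more heavily because it stains less brightly. The sixteenfold difference is therefore unlikely to handicap A549, and your uninjected embryos account for autofluorescence.

The straightforward reading holds. About 50% means similar ability, while 75% means roughly a threefold H1975 advantage. Day one best reflects arrival, and day four also includes subsequent survival and growth.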